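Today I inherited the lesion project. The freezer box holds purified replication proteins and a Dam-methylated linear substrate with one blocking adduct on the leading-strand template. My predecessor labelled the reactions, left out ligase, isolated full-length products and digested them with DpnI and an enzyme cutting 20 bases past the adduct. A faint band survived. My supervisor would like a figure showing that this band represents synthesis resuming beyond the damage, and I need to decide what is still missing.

A band like this appears whenever the enzyme fails to cut. A gap left by re-priming would do that, but some lagging-strand daughters also resist so close to the lesion. I cannot call it restart yet.

My first thought was to show that it can be cut a kilobase farther on. That would be useless, since a lagging-strand daughter is double-stranded there as well. I need to see which new strands it contains.

I will rebuild with three distinct sites spanning about 20 to 85 bases downstream. Real gaps can run beyond that, whereas the outer cuts should remove most contaminants. After trimming near the origin and eluting full-length DNA, I will try DpnI with one, two and three enzymes, working outward, then run native/denaturing two-dimensional gels.

I will settle on the smallest span that loses the Okazaki smear but keeps the stalled strand and its restart partner. Neither should appear without damage or without origin firing. The 85 is only a qualitative guide from yeast, so my series must test it. I will sacrifice shorter gaps and report a minimum.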